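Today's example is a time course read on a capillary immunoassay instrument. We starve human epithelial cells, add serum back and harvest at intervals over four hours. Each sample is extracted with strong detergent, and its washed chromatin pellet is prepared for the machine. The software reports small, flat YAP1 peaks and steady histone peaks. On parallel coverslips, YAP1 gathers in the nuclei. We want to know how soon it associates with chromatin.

You might conclude that it never does. But a capillary, like a western blot, sees only what survives preparation. YAP1 can wash away while histones stay put, flattening a real response.

If we only wanted to time nuclear entry, ordinary fractionation checked by imaging would serve. To follow chromatin association through harsh washes, we must secure the complexes before opening the cells.

Rinse off the medium and add 1 mM DSP, a cleavable crosslinker, in PBS for 30 minutes at room temperature. Notice that this incubation limits our time resolution. Quench with about 30 mM Tris for 15 minutes and rinse. Next, lyse in detergent buffer containing 6 M guanidine, which removes most background protein. Spin at 15,000 × g for 10 minutes and rinse the pellet five times with PBS. Only now add DTT, sonicating and heating in a sample buffer your instrument accepts.

The evidence is mainly qualitative blotting, and labs disagree about washout for reasons nobody knows. So run uncrosslinked partners, confirm that actin is depleted, and compare your curve with the coverslips.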